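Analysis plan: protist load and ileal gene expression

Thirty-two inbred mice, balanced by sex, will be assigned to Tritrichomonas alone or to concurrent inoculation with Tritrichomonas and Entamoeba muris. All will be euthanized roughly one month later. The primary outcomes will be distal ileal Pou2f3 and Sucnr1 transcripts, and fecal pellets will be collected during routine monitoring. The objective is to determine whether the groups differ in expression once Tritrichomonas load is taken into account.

Load will be defined as Tritrichomonas 18S ribosomal DNA copies in cecal contents. In C57BL/6J mice, four weeks of concurrent infection lowers both this quantity and tuft transcripts, with no corresponding fall in fecal copies. Expression tracks cecal load and shows no clear association with fecal load, so a fecal covariate could leave a real difference in burden unaccounted for.

Cecal contents, feces and ileum will be matched by animal. Copies will be read from a purified amplicon series spanning 10⁷ copies to one. Each transcript will be plotted against the two loads separately to verify the relationship in this colony, then modeled as expression ~ cecal load + group + sex.

Cecal succinate will not serve as a proxy, given its weak relation to burden. Ileal qPCR is also excluded, as it frequently fails and agrees poorly with cecal values in naturally colonized mice. Pellets will confirm colonization.

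A common line will be reported as consistent with a burden explanation. Further mechanistic work will proceed if a group difference persists at comparable cecal loads.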